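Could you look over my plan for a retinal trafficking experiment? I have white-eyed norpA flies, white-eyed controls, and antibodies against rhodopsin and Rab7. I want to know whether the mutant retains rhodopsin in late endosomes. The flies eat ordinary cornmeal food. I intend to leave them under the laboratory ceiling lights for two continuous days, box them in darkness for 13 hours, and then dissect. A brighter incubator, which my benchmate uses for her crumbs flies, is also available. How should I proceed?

Your readout is rhodopsin retention in white-eyed norpA flies, and room light is enough to reveal it. Go ahead under the ceiling lights.

Dim lighting becomes a concern when someone looks for early Arl8 changes in white-eyed flies with a mild crumbs allele. That assay calls for twelve-hour days at 2,100–2,500 lux with dark nights, because even the normal control pattern is reliable only with bright days. You have a different gene and measurement. Borrowing those settings would add a needless risk of damage, since some other mutants degenerate at 1,200–2,000 lux even with dark nights.

1. Collect mutant and control adults of the same age, and keep them on your cornmeal food, which supplies carotenoids for making rhodopsin.
2. Stand the vials side by side, unshaded and at a steady temperature. Record the brightness, and make sure that no timer or motion sensor will switch the lights off.
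3. After two continuous days, move both groups into a lightproof box for 13 hours. This gives normal photoreceptors time to clear internalized rhodopsin, so that retention stands out.
4. Dissect and fix the genotypes in parallel, keeping stray light to a minimum.
5. Stain for rhodopsin and Rab7, and include phalloidin to show the rhabdomeres. Image everything with identical settings.
6. Inspect the rhabdomeres before scoring. If they have deteriorated, shorten or dim the exposure in the next run.
7. With the genotypes concealed, measure rhodopsin in Rab7-positive compartments in the cell bodies. Combine stacks from each fly into one value, and compare the groups.

More rhodopsin remaining in the mutant's late endosomes after the dark period would support retention. Whether that retention causes degeneration would need a separate experiment.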